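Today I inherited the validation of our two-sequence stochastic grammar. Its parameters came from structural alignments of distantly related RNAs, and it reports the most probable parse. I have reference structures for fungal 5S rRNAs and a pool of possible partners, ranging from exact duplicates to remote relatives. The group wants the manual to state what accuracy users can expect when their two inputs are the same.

The natural first move is to quote our single-sequence accuracy, since a duplicate adds no information. But the model does not know it has a duplicate. If it learned that stems are more conserved than loops, perfect agreement will push it to pair bases everywhere. I should expect equal sensitivity and worse positive predictive value (PPV), perhaps by close to ten points. Support for that figure is slim, so I need our own.

I'll fit both grammars to one training set, then fold each 5S target by itself, with its duplicate, and with a diverged relative. For the target only, I'll compute correct/reference pairs for sensitivity and correct/predicted pairs for PPV. More predictions at flat sensitivity would confirm overcalling.

The emissions offer another clue: P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. A value above one suggests that identity rewards pairing, though transitions matter too.

If the pattern holds, the manual will advise finding a partner at 55–80% identity, or otherwise using single-sequence mode.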